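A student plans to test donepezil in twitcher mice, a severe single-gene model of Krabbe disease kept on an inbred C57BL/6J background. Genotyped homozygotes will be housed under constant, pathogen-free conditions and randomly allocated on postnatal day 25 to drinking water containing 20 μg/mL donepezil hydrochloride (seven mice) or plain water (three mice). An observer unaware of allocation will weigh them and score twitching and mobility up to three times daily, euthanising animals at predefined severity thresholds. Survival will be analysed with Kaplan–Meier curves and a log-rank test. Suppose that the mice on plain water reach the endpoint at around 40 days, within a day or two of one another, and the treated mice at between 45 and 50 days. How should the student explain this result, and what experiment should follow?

My first question is whether three controls can support anything. These mice are inbred, randomised and tightly clustered, and every treated animal outlasts every control. That ordering would arise by chance once in 120 allocations, so luck is an unlikely explanation. Litter or cage differences would need to add five to ten days, which is large for this stereotyped disease under constant housing.

If I imagine the conclusion nevertheless proving wrong, I work back to the euthanasia decision. Survival here means time to a twitching and mobility threshold. Donepezil inhibits acetylcholinesterase, so it could improve arousal or neuromuscular performance while demyelination continues, and a blinded observer would faithfully record the improvement. Is the exposure sufficient? A 10 g mouse drinking roughly 2 mL daily receives about 4 mg/kg, which is pharmacologically active.

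To explain everything, though, symptomatic relief would have to conceal about a week of terminal decline. Extra acetylcholine cannot restore conduction through demyelinated axons, and it tends to worsen tremor. Intake will also fall as the mice weaken. I think masking could contribute but is unlikely to explain the whole gap, especially if weight loss is delayed too.

I would have the student report that donepezil delayed the humane endpoint by roughly a week. My leading explanation is modest slowing of secondary damage, through cholinergic dampening of inflammation or support of myelinating cells, with the galactosylceramidase defect uncorrected. The survival curves alone do not establish that mechanism. Next I would treat a new cohort with measured doses, balanced across litters and cages, and collect brain and sciatic nerve at about day 35 to measure myelin, glial activation, globoid cells and psychosine. I would include a brief withdrawal arm. Preserved myelin and benefit persisting after washout would support disease modification, whereas rapid relapse with unchanged pathology would indicate symptomatic relief.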